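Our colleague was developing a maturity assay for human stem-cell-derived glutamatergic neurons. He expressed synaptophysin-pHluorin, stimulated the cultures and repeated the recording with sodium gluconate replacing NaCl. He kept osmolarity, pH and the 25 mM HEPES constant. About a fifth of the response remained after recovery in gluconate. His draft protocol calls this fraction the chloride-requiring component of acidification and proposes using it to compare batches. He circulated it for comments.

The recordings are useful, but the label goes beyond them. Recycling vesicles take in bath buffer, and removing chloride can make their final pH depend on how much they took in. The likely reason is that proton delivery becomes limited. Holding HEPES constant cannot expose this, because chloride-filled vesicles overcome the same load. The proposed score might disappear with a change of recipe.

He should split one batch among six salines, with chloride, gluconate or methanesulfonate at either 5 or 25 mM HEPES. Methanesulfonate replaces chloride without adding buffering. For each, he should normalise to the end of stimulation and fit a decay with a free offset. He should also apply pH 5.25 MES straight after a train and time the fading of the unquenched signal.

Only an effect shared by all four low-chloride salines belongs to chloride, and slower acidification is the likely survivor. That expectation rests on limited work in hippocampal cultures and needs checking in human cells. An offset in all four would justify examining retrieval, free calcium and a true chloride requirement.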